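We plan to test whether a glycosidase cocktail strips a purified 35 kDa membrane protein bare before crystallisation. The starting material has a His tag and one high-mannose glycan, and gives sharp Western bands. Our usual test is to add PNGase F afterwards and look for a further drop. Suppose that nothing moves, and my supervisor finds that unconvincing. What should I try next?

An unchanged reading means little until you know the smallest change that your method displays. Calculation won't supply that limit when the reading depends on several properties at once, as migration does on size, shape and charge. You need a known pair that differs by the amount in question.

For you, that amount is one sugar. A short remnant might come off without a resolvable shift, and a lone GlcNAc resists PNGase F altogether, so you could call the protein bare too soon.

Don't abandon the gel yet, though. The 0.2 kDa GlcNAc left by Endo H can place a membrane protein of this size visibly above its PNGase F product, probably helped by effects other than mass. Only one protein supports this, so make the pair from your own starting material. Digest one portion fully with each enzyme, and load Endo H, PNGase F and cocktail samples in that order, keeping the bands thin and even. If the standards separate reproducibly, alignment with PNGase F supports complete removal, and a higher band suggests leftover sugar. If they merge, go to mass spectrometry.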